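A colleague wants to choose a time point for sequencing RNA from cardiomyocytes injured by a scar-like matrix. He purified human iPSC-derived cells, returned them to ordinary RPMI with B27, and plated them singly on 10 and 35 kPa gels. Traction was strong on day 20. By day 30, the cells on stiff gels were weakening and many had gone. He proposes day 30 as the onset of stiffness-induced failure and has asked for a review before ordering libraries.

Hold the order, because the medium may be contributing. Cells returned to glucose start strong, then weaken and die earlier, most of all on stiff gels, so the sequencing could partly reflect feeding. Repeat with cells left in purification medium (glucose-free RPMI 1640, glutamine, B27 with insulin, 4 mM sodium DL-lactate) through replating and on to day 40, changing it every two days. Skip glucose recovery. Since labs disagree about the benefit, run glucose alongside at both stiffnesses. Choose a sequencing day once you know whether the decline persists in lactate.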